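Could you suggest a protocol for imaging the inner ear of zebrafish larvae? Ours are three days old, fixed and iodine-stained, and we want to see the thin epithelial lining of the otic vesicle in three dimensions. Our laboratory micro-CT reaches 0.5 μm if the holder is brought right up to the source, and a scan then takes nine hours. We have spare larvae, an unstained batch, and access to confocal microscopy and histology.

The most useful addition to your setup is a reflective Mylar wrap around the sample tube. Over nine hours beside the source, radiant heat can blur a one-cell lining or make it sag. A firm clamp and a settling period do not stop that heat from arriving, and software cannot straighten a wall that changed shape during acquisition.

1. Take confocal stacks of the unstained batch before contrast staining if ear dimensions matter. Preparation can shrink tissue and collapse cavities, possibly through osmotic effects, so CT volumes will tend to be low.

2. Transfer each stained larva into just-melted cocoa butter in a plastic straw about 4 mm in diameter. Once solid, the butter holds it gently and keeps it moist.

3. Wind a few close-fitting turns of Mylar over the larva's position. They cost very little X-ray signal. Tape them above and below the field of view, then rotate the stage through 360 degrees to make sure nothing catches.

4. Allow the temperature to settle, record a projection, and repeat it at that angle several minutes later. If the larva keeps shifting, use more turns or increase the source distance.

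5. Acquire the ear at 0.5–0.6 μm. For wider coverage, use about 1.5 μm or stitch overlapping fields.

6. Begin segmentation with an intensity threshold. Cocoa butter is a crystalline fat, but it appears homogeneous at this scale, probably because its attenuation hardly varies. Deal with bubbles or grain only if you see them.

7. Inspect the lining for sharpness and continuity, identify it in sections, and compare the cavity with the confocal stacks. Crisp edges do not rule out shrinkage.

Support for the wrap is limited, and the ideal number of turns is unknown. Use a spare to judge it on your instrument, running the wrapped scan before the bare one because heat damage may last.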